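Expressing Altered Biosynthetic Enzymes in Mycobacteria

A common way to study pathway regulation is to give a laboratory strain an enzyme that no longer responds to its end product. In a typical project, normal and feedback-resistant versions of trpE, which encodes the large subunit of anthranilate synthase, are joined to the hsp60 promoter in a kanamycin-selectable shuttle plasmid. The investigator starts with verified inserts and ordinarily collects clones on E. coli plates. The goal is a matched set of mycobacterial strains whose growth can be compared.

The colonies on a cloning plate come from cells that both acquired a plasmid and tolerated it. Because hsp60 drives transcription in E. coli, that host experiences the enzyme too. Tryptophan restrains normal TrpE, but a resistant form may deplete chorismate or overproduce anthranilate. Thus DH5α can readily yield the normal construct while yielding no correct variants. Rich medium and omission of the second subunit should not be assumed to prevent this, and further picking seldom helps.

The remedy is to introduce variant ligations directly into the mycobacterium and complete all verification from that host.

Prepare electrocompetent cells in advance, and suppress empty vector by directional cloning or dephosphorylation. Desalt each ligation into water and use most of it for electroporation. Conventional starting settings are 2.5 kV, 25 µF and 1,000 Ω with a 0.2 cm gap. Efficiency will be low, so spread the entire recovery on kanamycin at 25 µg/mL. M. smegmatis needs three to five days, and BCG about three weeks.

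Identify candidates by PCR across a vector-insert junction, which shows orientation and excludes the native gene. Background from a vector-only ligation indicates how many to test. Confirm them by digesting and sequencing amplicons covering the promoter and complete insert, avoiding any return through E. coli. Finally, assay fluoro-anthranilate susceptibility without tryptophan. The dominant resistant alleles should reduce it, whereas normal trpE should match empty vector.

Support for this practice is limited and qualitative, the mechanism is unproven, and its use beyond TrpE in BCG is an extrapolation. A small parallel DH5α transformation provides a local check. Success with the normal gene alone suggests selection against the variants, while failure of everything calls for ordinary troubleshooting. Occasional variant survivors must be sequenced fully for inactivating changes.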